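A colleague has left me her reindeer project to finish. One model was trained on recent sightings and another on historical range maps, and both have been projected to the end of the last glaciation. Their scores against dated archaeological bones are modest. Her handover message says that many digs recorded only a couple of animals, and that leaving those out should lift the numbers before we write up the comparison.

I should not promise that lift. Richer digs, even reindeer-free ones, may sit disproportionately inside the predicted range. Keeping only those would sacrifice easy correct absences, so I could gain sensitivity and precision yet lose specificity, true skill statistic and AUC. The evidence is narrow, so I'll tabulate how often rich and poor digs fall inside that range, with and without reindeer. Holding modern thresholds constant, I'll compare both models at each minimum from one to five species, provided both classes stay well represented. Our paper should say whether their order survives.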